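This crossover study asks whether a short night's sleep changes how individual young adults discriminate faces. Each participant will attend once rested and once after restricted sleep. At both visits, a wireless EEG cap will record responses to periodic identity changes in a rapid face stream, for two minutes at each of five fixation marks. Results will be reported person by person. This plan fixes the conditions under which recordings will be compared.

Face height will be verified as at least 6.7° before any comparison, because individual detection reaches its plateau near there. We will not use 3° faces to control gaze. They are not known to eliminate fixation effects, and they weaken responses until only about 15% of adults would be significant at every mark, even when rested. Chance failures could then resemble sleep effects.

Any single-position summary will use the mark just below the nasion. Because evidence favoring it is limited, we will check it against the other four in rested recordings.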